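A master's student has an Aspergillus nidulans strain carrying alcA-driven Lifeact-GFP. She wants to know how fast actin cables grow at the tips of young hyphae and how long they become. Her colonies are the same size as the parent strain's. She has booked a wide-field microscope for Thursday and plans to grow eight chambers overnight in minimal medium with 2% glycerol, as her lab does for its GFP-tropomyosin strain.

**1. Will her plan give normal cable dynamics?**

No. Glycerol derepresses alcA to a level that suits tropomyosin, but that much Lifeact stabilizes actin. Cables elongate about sixfold too slowly and reach triple their usual length, even when colonies look healthy.

**2. What should she do instead?**

She should grow the hyphae overnight at 28°C in minimal medium with **2% threonine plus 0.01% glucose** and image them in it. Inducer combined with a trace of repressor gives less Lifeact than glycerol, largely restoring dynamics. Accuracy matters, since threonine alone swells the tips and 0.1% glucose nearly abolishes the signal. She should try several concentrations near 0.01% and keep the dimmest with trackable cables.

**3. How can she tell that it worked?**

She should film every 100–200 ms for 30–60 s and divide length gained by elapsed time, expecting roughly 0.4–0.6 µm/s and lengths of 2–5 µm. Evidence for the recipe is limited and some slowing may remain, so she should also measure the separate tropomyosin strain, grown on glycerol.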